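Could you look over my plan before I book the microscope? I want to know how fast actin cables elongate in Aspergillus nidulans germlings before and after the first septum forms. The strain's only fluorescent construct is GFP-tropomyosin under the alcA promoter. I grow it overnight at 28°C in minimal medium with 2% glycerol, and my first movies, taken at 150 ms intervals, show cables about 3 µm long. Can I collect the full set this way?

Cable speeds are trustworthy only if the label leaves actin turnover largely undisturbed. That fails with alcA-driven Lifeact on glycerol, which stabilizes cables and needs the lower expression given by 2% threonine plus 0.01% glucose. Your only label is GFP-tropomyosin, however, and glycerol gives it roughly native expression, so keep your medium and go ahead. Record each tip for 30–60 s, select cables that stay in focus, and divide the length gained during growth by the time elapsed. Then compare germlings with and without a septum.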